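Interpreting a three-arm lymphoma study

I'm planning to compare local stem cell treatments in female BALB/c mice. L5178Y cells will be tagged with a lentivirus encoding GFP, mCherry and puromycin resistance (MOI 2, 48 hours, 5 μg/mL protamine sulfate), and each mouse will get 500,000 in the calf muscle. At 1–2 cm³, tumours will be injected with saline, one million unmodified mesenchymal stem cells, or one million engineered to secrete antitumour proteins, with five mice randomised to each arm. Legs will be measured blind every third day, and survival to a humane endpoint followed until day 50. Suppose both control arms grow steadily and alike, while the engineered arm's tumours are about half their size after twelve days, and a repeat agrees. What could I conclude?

The two control arms answer different questions. Saline shows how the tumours grow after an injection alone, and unmodified stem cells show whether the carrier cells themselves help or hinder growth. If those arms track together, the carrier has no obvious effect at this dose, and the engineered arm's departure from both points to what you added to the cells.

Could the lentiviral labelling have altered the lymphoma enough to mislead you? Integration, selection and expression of two fluorescent proteins can change growth somewhat, and foreign proteins can attract an immune response in BALB/c mice. However, every mouse receives the same labelled cells, and you randomise after tumours have formed, so any such change is shared by all three arms. It would matter if the tumours failed to establish or regressed erratically on their own, making a chance difference look like treatment. Tumours that reach 1–2 cm³ and keep growing steadily in both control arms show that this is not happening, so labelling does not explain the gap.

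Five mice per arm gives only a rough estimate of the effect's size, but a halving that is measured blind and seen again in a repeat is hard to attribute to chance or observer bias. Analyse the growth curves with the mouse as the unit, allowing for repeated measurements and for the two experiments, and report the difference with its confidence interval. Being half the size of growing controls indicates inhibited growth, while shrinkage would require a fall from each tumour's own starting size. Whether the mice also live longer will come from the survival curves to day 50.

You could conclude that local injection of the engineered stem cells reproducibly slows the growth of established L5178Y tumours in this model, leaving them about half the control size at twelve days, and that the benefit comes from the engineering, since unmodified cells performed like saline.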